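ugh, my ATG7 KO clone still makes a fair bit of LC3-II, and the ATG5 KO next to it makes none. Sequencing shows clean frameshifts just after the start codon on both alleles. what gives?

Your clone probably still makes some functional ATG7. Lipidation requires it, a little goes a long way, and the blank ATG5 KO lane argues that the band is real LC3-II. The likely causes, in order, are:

1. Translation restarts at a downstream ATG, or the edited exon is skipped. Early frameshifts often escape this way, leaving a shortened protein. The fix is to cut further into the gene.
2. The clone contains some wild-type cells. Look for minor alleles in your reads, and reclone if you find them.
3. There is an intact extra copy that your PCR missed, mainly a concern in aneuploid lines. Genotype with wider primers and retarget if needed.

The quickest check is to blot parental cells and both knockouts for ATG5 and, with a C-terminal antibody, ATG7. A true null has only free ATG5 at about 32 kDa, so any ATG12-ATG5 conjugate at about 55 kDa means activity remains. Shortened ATG7 supports the first cause, although it may be too faint to see. If the blots are ambiguous, ATG7 siRNA should reduce the LC3-II.

I'd order two guides now to delete the exon encoding the catalytic cysteine (Cys572 in human). Screen several clones for absence of both the conjugate and LC3-II after two hours of starvation with 100 nM bafilomycin A1, and use the ATG5 KO meanwhile.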